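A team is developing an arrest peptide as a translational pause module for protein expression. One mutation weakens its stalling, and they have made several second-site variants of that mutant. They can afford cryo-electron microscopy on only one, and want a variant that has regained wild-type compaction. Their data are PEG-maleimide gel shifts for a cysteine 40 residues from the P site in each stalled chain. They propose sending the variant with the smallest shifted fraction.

1. Do these data justify that choice?

They do not. Position 40 is probably exposed, so it reports each construct's labelling plateau. Extended chains can plateau well below compact ones, although compact chains can also plateau low. The team could spend its microscope time on an extended chain.

2. How should the candidate be chosen?

They should scan single cysteines from 20 to 45 in five-residue steps, extending the range if a floor or plateau is absent. After identical labelling, they calculate background-corrected shifted/(shifted + unshifted), divide by each construct's own plateau and find where the ratio crosses one half. The best candidate crosses in the wild type's interval, further out than an extended reference. Those references are essential because expected boundaries derive from a single peptide. RNase release should confirm that the protected sites can react.

3. Will that variant also be a working pause module?

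It may not be. Regaining compaction need not fully restore arrest, and extended chains can still stall, so the team must measure pausing directly before building on it.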